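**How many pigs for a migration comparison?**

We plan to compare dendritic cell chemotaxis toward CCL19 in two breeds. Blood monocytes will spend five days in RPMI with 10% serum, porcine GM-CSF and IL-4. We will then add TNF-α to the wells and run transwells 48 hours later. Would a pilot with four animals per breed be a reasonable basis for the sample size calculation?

**Best answer**

Your pilot would begin its second culture stage with the first stage's instructions still in the well. A signal that brings cells into one state can also hold them there when you want them to move on.

Here that signal is IL-4. In human monocyte-derived cells it opposes maturation by TNF-α, reducing CCR7, chemotaxis and T cell stimulation, and just 1 ng/mL lowers CCR7. For pigs this is only a suspicion, but you could end up sizing the experiment around suppressed migration, or reading different sensitivity to IL-4 as different migratory capacity.

Four per breed will give a rough variance estimate, so let them settle this too. Collect each animal's immature cells, floaters included, and wash three times in plenty of cytokine-free RPMI. Mature half with only GM-CSF and TNF-α, and half with IL-4 added back. Subtract each condition's own migration toward plain medium. If pigs behave like humans, net chemotaxis should be higher without IL-4. In that case, calculate your numbers from that arm and wash out IL-4 throughout the project.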